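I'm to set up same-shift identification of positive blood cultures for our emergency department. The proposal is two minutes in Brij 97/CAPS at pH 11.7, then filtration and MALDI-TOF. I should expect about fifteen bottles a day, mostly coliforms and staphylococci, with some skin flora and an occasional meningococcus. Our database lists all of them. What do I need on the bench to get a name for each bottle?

I need plates too, since a database entry isn't enough. This preparation handles most species but misses *Cutibacterium acnes* and, in seeded bottles, often *Neisseria meningitidis*. Colonies of both are identified.

Results vary between labs, so I'll compare both routes using a few blood-containing bottles seeded with each, keeping meningococcal work in the biosafety cabinet. I expect colonies to succeed, and will rely on them wherever broth fails.

Every positive bottle gets an immediate subculture of untreated broth, anaerobic plates included, and I'll settle each blank from its colonies.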